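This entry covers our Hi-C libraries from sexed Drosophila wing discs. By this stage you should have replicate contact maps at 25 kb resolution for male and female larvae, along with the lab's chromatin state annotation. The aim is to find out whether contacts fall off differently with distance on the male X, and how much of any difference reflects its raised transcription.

1. Match coverage and fit log-log slopes over 50–375 kb, so that depth cannot explain the difference.
2. Simulate tethered homologs, then rerun them apart with identical chromatin states. Deleting inter-homolog reads is insufficient, because a solitary fibre apparently flexes more and gains distant contacts.
3. Subtract the paired slope from the unpaired slope, since this estimates the flattening expected without extra transcription.
4. Check whether inactive male X chromatin also flattens before crediting transcription. Unpairing should shift every state, and this prediction needs checking because it comes from one model.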